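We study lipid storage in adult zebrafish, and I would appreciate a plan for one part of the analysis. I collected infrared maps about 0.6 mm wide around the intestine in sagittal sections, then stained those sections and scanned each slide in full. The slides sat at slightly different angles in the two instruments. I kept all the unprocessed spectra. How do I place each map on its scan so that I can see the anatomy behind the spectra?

Most people would cluster both images and search for the highest mutual information (MI). That score counts any consistent pairing, even gut wall on glass. Since the true agreement can be weak, a window hanging off the fish may win, even if background has its own class. You need a score that also favors background meeting background.

Begin by giving background label 0 in both images. Threshold the integrated absorbance of your unprocessed spectra, because scattering correction normalizes them and makes blank pixels appear to absorb. For the scan, estimate the glass color, subtract it in optical density space, and mark the near-white pixels.

Next, bring the images to one pixel size and run k-means on the foreground, starting with eight spectral and ten stain clusters.

For each candidate placement, tabulate the joint label frequencies, including label 0, and compute MI in bits. Record b, the fraction of pixels that are background in both images, and m, the fraction that are background in exactly one. The essential change is to maximize restricted mutual information:

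RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b).

Use α = 0.25 initially, and set the last term to zero when b = 0. This gently charges for tissue paired with background without dictating which tissue clusters correspond.

Your search includes rotation, so trying everything may be too slow. Register each map against itself to find the peak width for each parameter, and use those widths to space a coarse grid. Repeatedly halve the spacing around high scorers, leaving the images themselves unchanged.

The evidence covers colon, lung and bladder, so verify the result in fish. Intestinal folds should overlap, m should be small, and the location should survive different cluster counts and α from 0.2 to 0.4. If you cannot identify a map's background, the penalty only discourages landing on glass, so inspect fields containing lumen closely. Serial sections and nonlinear warping are untested.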